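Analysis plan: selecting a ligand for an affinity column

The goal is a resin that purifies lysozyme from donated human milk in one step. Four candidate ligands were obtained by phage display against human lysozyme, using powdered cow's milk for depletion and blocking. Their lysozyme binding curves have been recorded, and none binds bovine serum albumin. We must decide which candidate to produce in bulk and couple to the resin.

Depletion on milk can leave clones that bind α-lactalbumin, lysozyme's structural relative, as tightly as lysozyme itself. Albumin controls miss this, and the resulting column could capture both proteins. How often this happens is unknown, so every candidate will be titrated against purified bovine and human α-lactalbumin alongside lysozyme, using identical concentrations, orientation and fitting model. We will calculate Kd(α-lactalbumin)/Kd(lysozyme), reject ratios near one, and favour the highest ratio for the human protein, which is abundant in the feed. Purity from a small column will be checked before bulk production.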